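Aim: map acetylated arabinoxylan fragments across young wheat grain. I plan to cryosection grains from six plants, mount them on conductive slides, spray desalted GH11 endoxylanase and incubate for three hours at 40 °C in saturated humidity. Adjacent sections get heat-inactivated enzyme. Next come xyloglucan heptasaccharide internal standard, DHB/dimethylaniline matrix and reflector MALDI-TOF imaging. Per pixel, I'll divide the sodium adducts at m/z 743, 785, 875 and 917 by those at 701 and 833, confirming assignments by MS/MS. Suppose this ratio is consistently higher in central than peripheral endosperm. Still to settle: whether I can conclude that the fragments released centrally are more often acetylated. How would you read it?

Starting with the masses, we have sodium adducts of five and six pentoses at 701 and 833. Each acetyl group adds 42, giving 743 and 785 from the first, and 875 and 917 from the second. We are therefore comparing acetylated fragments with their unacetylated counterparts. Common hexose oligomers fall elsewhere, at 689 and 851, while MS/MS and the inactive-enzyme sections check for mistaken assignments and pre-existing signals.

Could regional ion suppression create the pattern? Central and peripheral endosperm differ in starch, protein and salts, but we are dividing closely related ions carrying the same adduct within one pixel. Differences in matrix coverage and sodium supply should largely cancel, and the internal standard helps reveal poorly responding areas. Acetylation may alter ionisation efficiency, which prevents us from reading an exact percentage but is unlikely to create a consistent gradient.

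Digestion deserves more thought. GH11 is hindered by arabinose and acetyl substitution, and wall accessibility may vary, so its products need not represent the whole polymer. That would undermine a claim about total wall acetylation, but your claim concerns released fragments, which are what we measure.

During the humid incubation, diffusion would tend to blur a broad regional contrast, and acetyl migration within a fragment would leave its mass unchanged. Grain esterases could remove some acetyl groups, but they would need substantial, regionally uneven activity to explain the pattern, and nothing given points to that. The incubation is also mild enough that extensive chemical deacetylation is unlikely.

We can accept your reading and go ahead as planned. With reasonable confidence, a consistently higher ratio means that the measured five- and six-pentose fragments released centrally are more often acetylated, and the risk that the measurement itself creates this contrast looks small.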